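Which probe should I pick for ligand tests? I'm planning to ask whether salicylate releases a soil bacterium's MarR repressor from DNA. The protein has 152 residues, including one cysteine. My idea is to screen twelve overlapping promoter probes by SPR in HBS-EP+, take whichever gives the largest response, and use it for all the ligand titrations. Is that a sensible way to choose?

An SPR response comes from protein accumulating on the probe, whether or not it has recognized an operator. With a cysteine-containing MarR repressor, oxidation can produce strong signals across an entire promoter and conceal the specific sites. Your buffer has no reductant, so picking the tallest signal could leave you testing salicylate against nonspecific binding.

Not every such protein is known to do this, but take the precaution. Add fresh 1 mM DTT to the running and dilution buffers, and screen at 10, 100 and 1,000 nM. Divide each late, reference-subtracted response by that probe's theoretical maximum, which for one dimer is captured DNA response × (dimer mass/probe mass) × 0.78. Look for a few positives standing above their neighbors.

Should all twelve respond, compare one batch of protein with and without DTT before deciding it is unselective. If both runs show binding everywhere, try dilution, salt or competitor DNA and look for aggregation. Once you have discrete positives, choose one containing their shared site, plus a negative probe, and titrate salicylate in that same buffer.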